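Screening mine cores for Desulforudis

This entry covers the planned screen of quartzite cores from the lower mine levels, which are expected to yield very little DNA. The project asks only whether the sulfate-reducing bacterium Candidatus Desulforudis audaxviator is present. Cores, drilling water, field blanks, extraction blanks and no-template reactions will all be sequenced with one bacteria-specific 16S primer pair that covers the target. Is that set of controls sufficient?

1. Match the controls to the claim. Archaea occur in subsurface extraction blanks and pass contaminant lists that omit them, so a claim about resident archaea needs controls able to detect them. The sole target here is a bacterium, and these primers will reveal it in a blank as well as in a core. The planned controls are sufficient.

2. Use the same reagent lots throughout. Background organisms vary between projects, so the blanks must reflect this work.

3. Sequence every control, including those without a band. A reaction that looks empty on a gel can still yield reads.

4. Compare the target's exact variants and counts across cores and controls before filtering. A genus name alone cannot show whether the rock and the drilling water share a sequence.

5. Report the target as probably present in the rock if it recurs in cores and is absent from controls. Comparable counts in controls leave its source open.

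6. Order the bacterial libraries as planned. No conclusion depends on archaea, so proceed without an archaeal primer set.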